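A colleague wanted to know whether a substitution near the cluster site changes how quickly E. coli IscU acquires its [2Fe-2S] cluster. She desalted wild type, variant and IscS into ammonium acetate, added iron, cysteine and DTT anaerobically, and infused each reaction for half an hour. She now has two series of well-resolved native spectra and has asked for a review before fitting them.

In a continuously infused reaction, the spray buffer is also the enzyme's working medium. Hers inhibits cluster assembly by IscS. If sulfur delivery becomes the slow step, two scaffolds with different abilities can fill at the same pace, and sharp peaks will give no warning. These series therefore cannot settle her question.

She should exchange all three proteins into oxygen-free 200 mM ammonium formate at pH 8.0. Each reaction needs 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last. Both scaffolds should be equally depleted of zinc.

Assembly is still slower in formate than in a conventional buffer. Before returning to the spectrometer, she should record anaerobic absorbance at 456 nm for each scaffold in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. The initial slopes will show how much activity is lost and whether the two scaffolds keep their order. If they do, and fresh MS time courses agree with the optical ones, she can report the variant's rate relative to wild type in formate.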